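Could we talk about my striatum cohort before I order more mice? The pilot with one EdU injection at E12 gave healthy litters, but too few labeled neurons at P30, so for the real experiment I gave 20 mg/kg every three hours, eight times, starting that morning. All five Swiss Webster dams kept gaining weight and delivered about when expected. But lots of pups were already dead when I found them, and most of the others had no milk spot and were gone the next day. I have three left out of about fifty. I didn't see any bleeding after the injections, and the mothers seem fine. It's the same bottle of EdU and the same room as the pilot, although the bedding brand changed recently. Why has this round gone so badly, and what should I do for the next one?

My best bet is the eight-shot schedule, since closely spaced EdU injections around E12 can lose whole litters at birth. You gave 160 mg/kg in under a day, and EdU damages the DNA of dividing cells, so pups can reach term yet be unable to breathe or feed while their mothers stay well. Handling stress may contribute, but bedding is unlikely to explain so many deaths.

1. Examine any saved pups for small brains or cleft palate, and tell your vet about the losses. Don't use the three survivors for counts, since their striata may be abnormal.
2. For cumulative labeling, try four injections of 15 mg/kg, six hours apart. ICR pups can survive this at E11.5 to E12.5, with several times the cortical labeling of one pulse, but tolerance varies with stage and may differ in Swiss Websters, so pilot it. If losses persist, inject less often or try BrdU at about 20 mg/kg per injection, three or four times. It's generally better tolerated, but still needs testing.
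3. Alternatively, return to one injection, at 25 to 50 mg/kg, and try E13.5. E12 is early for the striatum and favors striosomal neurons, while most matrix neurons are born later, which may explain your sparse pilot. If you need the early cohort, stay at E12 and count more sections.
4. Order only enough for two dams per condition at first, plus two given saline on the eight-shot schedule with the new bedding. Healthy saline litters would clear both handling and bedding as causes on their own.

Check milk spots at birth, section one pup per litter to judge labeling, and scale up once the rest are growing normally at P7.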